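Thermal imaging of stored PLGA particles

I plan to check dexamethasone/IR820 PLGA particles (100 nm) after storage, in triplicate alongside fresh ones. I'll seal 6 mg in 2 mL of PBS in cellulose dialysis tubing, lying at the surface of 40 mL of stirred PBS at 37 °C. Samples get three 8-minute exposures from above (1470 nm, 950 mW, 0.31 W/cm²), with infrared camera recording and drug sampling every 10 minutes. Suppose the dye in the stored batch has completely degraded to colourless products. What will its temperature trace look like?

Photothermal heating depends on what absorbs at the laser's wavelength. IR820 absorbs mainly between about 690 and 850 nm and has essentially no useful absorption at 1470 nm. Water, however, has a strong O–H overtone band there, with an absorption coefficient of roughly 25–30 per cm. Most of your beam will therefore be absorbed in the first millimetre of wet membrane and buffer, which includes the surface that the camera sees.

That water heating is substantial. Each exposure delivers 0.95 W for 480 seconds, or about 460 J. Spread over all 42 mL with no losses, this would give a rise of roughly 2.6 °C. Because the energy enters a thin layer over about 3 cm², and the liquid inside the bag is not directly stirred, the illuminated spot will get warmer than that. A rough expectation is several degrees to ten or more, depending on how deeply the bag sits and how well the bath cools it.

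The degraded batch will therefore give essentially the same trace as the fresh one. You will see three heating cycles, each rising quickly, bending towards a plateau and falling back towards baseline when the laser is switched off. A bag of PBS alone would do the same. Matching traces could easily be taken as evidence that the dye survived storage, even though none remains. Any extra dexamethasone release during exposure would also be no evidence of working dye, since warm water can drive it.

To test the dye, use a laser near 808 nm, where IR820 absorbs strongly and water absorbs about a thousand times less than at 1470 nm. Include PBS and dye-free particles in the same geometry, and compare the temperature rise above those blanks. You can also dissolve equal masses of fresh and stored particles in DMSO and compare their absorbance spectra, which will reveal the loss directly.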